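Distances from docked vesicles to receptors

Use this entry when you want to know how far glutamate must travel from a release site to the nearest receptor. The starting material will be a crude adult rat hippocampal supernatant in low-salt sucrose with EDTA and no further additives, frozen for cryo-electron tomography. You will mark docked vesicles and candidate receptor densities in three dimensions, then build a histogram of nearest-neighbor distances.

The cleft that these distances cross is about 40 nm wide in this preparation when the postsynaptic membrane is an open fragment. Terminals with a sealed postsynaptic compartment run a little over 30 nm, close to intact cultured synapses. One histogram would therefore blend two geometries.

1. Trace the postsynaptic membrane and assign each terminal to the open or sealed set before picking receptors, so that distances cannot influence the assignment.
2. Gather roughly ten terminals per set from each of three preparations if possible. Sealed ones are the minority and will determine your microscope time.
3. Measure clefts between membrane centers. The exact gap within one buffer is not settled, so find yours.
4. Plot vesicle-to-receptor distances for each set separately. If open clefts keep coming out several nanometers wider, their distances should not stand for those in tissue.
5. Apply the same landmarks to intact synapses, because comparing the sets cannot expose a change common to both.

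Quote glutamate's travel distance from sealed terminals if their spacing agrees with the intact reference, and from the intact synapses if it does not.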